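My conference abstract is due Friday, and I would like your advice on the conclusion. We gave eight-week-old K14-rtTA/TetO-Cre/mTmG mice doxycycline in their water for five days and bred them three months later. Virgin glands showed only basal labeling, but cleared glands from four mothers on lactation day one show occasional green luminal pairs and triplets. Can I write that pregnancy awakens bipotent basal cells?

Not yet. This driver can mark luminal cells during pregnancy without doxycycline, which neither clean virgin glands nor a long chase excludes. Collect never-induced mothers with all three transgenes, matched for parity and lactation day. Count luminal clones per epithelial area in each mouse, and subtract their mean from your induced mean. Only an excess could suggest basal ancestry. Evidence for the leak is limited, so your colony's rate matters. For Friday, write: "Small luminal clones probably reflect doxycycline-independent recombination during pregnancy and do not establish basal origin."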